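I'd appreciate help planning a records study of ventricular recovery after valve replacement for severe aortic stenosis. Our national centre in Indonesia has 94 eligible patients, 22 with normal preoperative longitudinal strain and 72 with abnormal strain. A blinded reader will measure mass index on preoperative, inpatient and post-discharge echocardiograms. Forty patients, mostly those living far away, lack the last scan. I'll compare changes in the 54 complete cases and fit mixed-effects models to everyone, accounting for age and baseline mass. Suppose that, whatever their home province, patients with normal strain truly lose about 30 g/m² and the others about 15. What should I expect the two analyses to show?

If I imagine this study giving a wrong answer despite blinded reading and adjustment, I trace it to the forty missing scans. Neither analysis could see whether absentees recovered differently. But erasing a 15 g/m² gap with about 43% missing would require, for example, absent patients with abnormal strain to lose roughly 35 g/m² more than their returning counterparts. Here absence mostly reflects distance, and recovery is the same across provinces. A few deaths or illnesses could hide among the absences, but hardly enough for that.

I then wonder about precision. Proportional losses leave about 13 normal and 41 abnormal patients. Assuming a rough standard deviation of 25 g/m² for change, the difference has a 95% interval of about ±16. Inpatient scans precede most remodelling, so they will recover only a little information.

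I would expect both analyses to show losses near 30 and 15 g/m², a difference of about 15, subject to sampling error. The mixed model, with visit as a category and a strain-by-visit interaction, should be slightly more precise, although either interval could include zero. The missing scans should cost precision without materially biasing the answer.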